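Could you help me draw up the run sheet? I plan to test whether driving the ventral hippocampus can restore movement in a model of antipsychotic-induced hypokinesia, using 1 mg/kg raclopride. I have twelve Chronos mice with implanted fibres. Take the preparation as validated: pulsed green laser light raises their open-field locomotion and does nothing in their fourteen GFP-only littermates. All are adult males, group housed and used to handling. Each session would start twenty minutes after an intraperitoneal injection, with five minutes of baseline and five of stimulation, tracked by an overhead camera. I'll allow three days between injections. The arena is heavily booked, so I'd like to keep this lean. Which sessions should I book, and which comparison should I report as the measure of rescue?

The camera reports displacement, whatever causes it. Here I would be comparing minutes twenty to twenty-five after injection with minutes twenty-five to thirty, so anything that changes movement between those windows will be credited to stimulation.

Raclopride's effect could still be deepening, and exploration normally declines as the arena becomes familiar. Both could hide a rescue, while a waning drug effect could imitate one. A simple before and after comparison in Chronos mice cannot separate these. The GFP littermates given raclopride and identical light would capture that drift, along with any arousal from the laser.

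Heating and visible light otherwise worry me little, since the preparation is validated, and I would not spend bookings on GFP vehicle sessions. Handling stress should be modest and shared between groups. Raclopride is short acting, so three days should clear it, and counterbalancing will spread any effect of repeated testing.

Stimulation already raises locomotion in undrugged mice, so an increase under raclopride would not prove that it specifically reverses the drug's mechanism. But the question is whether movement can be restored, which does not require that claim. It does require knowing how far movement fell, so the Chronos mice need a vehicle session. I would avoid percentage change from baseline, because nearly motionless animals turn trivial movements into enormous gains.

I would book thirty-eight sessions, comprising raclopride and vehicle for each Chronos mouse, six in each order, and one raclopride session for each GFP mouse, split across the two test days. Report rescue as distance during stimulation minus baseline distance under raclopride, compared between Chronos and GFP mice, with a confidence interval. The Chronos vehicle baseline then shows how much of the deficit was recovered. My one check would be a blinded look at the videos to confirm that the distance reflects walking rather than convulsive movement. I am fairly confident this design will give an interpretable answer.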